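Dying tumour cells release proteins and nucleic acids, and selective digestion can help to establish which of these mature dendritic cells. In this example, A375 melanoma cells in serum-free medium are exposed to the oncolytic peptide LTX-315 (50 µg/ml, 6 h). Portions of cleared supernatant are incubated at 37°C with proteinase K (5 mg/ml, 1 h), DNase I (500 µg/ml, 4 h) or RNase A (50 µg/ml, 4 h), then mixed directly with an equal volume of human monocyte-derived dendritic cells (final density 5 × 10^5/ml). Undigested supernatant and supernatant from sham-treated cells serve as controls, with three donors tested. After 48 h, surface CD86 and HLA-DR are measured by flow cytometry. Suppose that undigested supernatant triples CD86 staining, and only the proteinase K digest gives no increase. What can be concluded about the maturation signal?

The obvious reading is that the signal is a protein, since activity survives both nucleases but disappears with proteinase K. That requires the protease to have acted only on the supernatant.

Here, however, nothing removes or inactivates it. After mixing, the dendritic cells sit in 2.5 mg/ml proteinase K, roughly ten to fifty times the concentration commonly used to digest cells for DNA extraction. The enzyme is robust at 37°C, and any serum in the dendritic cell medium is unlikely to neutralise so much. Over 48 h it can strip surface proteins, including CD86 and the receptors that sense danger signals, degrade cytokines, and probably kill many of the cells. CD86 staining would fail to rise whether the stimulus was a protein, a lipid or a small metabolite.

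To make the digest informative, use much less enzyme and remove it before transfer, for example with bead-immobilised proteinase K. Then check viability and confirm that cells in the processed digest still raise CD86 and HLA-DR in response to a non-protein stimulus such as LPS. Sham supernatant treated with each enzyme would reveal any effects of the preparations themselves.

The present result shows that supernatant from LTX-315-treated cells raises CD86, and suggests that neither DNase-sensitive DNA nor RNase A-sensitive RNA is individually essential. It does not establish that the signal is a protein, because carried-over protease is enough to explain the lost response.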